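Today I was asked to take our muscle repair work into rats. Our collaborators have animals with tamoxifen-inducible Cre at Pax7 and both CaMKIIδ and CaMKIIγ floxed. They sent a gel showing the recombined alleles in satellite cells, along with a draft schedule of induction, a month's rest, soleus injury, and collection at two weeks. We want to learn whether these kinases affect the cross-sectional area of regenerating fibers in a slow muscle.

The month's rest bothers me. In mice, dormant satellite cells can apparently retain CaMKII three months after induction, and the surrounding fibers still have working genes. If rats are similar, normal repair might only mean that the kinase was still there. The gel cannot settle that. I need the cells to divide, which should thin out the old protein and populate the fibers with deleted nuclei.

The persistence evidence is preliminary even in mice, so I'll first blot fresh rat satellite cells after induction. If the protein has gone, one injury is enough. Otherwise, my plan is as follows.

First, I'll pilot the mouse tamoxifen schedule of six daily doses from four weeks of age, followed by weekly doses to week 8 of the experiment. All genotypes, Cre-only rats included, get identical handling.

At week 8, I'll injure the soleus with cardiotoxin purely for depletion. I'll give it eight weeks, checking in the pilot that rats have fully regenerated by then.

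At week 16, a separate group will supply myoblasts from the healed muscle for a western against controls. Everything depends on that result. Remaining signal means pausing to look for fibroblasts or cells that escaped recombination. I'll also take baseline fiber areas and Pax7-positive counts, and differentiate some myoblasts to count nuclei per myotube. A shortage of large myotubes could hide within an overall fusion index.

With loss confirmed, I'll injure the same soleus again in the other rats and measure whole sections 14 days afterward. That is my primary outcome.

I'll provisionally budget six to eight rats per group for a reduction of a tenth or so, then revise using our own variability, since mouse gastrocnemius may be a poor guide. Smaller fibers won't prove a self-renewal defect, because the fibers themselves will be mutant too.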